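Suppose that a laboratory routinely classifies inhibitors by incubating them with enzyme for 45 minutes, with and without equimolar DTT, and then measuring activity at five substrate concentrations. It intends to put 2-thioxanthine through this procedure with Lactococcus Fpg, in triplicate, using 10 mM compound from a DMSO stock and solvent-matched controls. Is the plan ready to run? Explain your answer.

The procedure treats protection as all or nothing, and looks for it only after a long wait. A protector that slows an irreversible reaction without stopping it will then be missed, because most of the target is lost either way.

In this case the target is Fpg's zinc finger, whose cysteines are oxidised by 2-thioxanthine preparations. At 10 mM, equimolar DTT slows zinc loss only 1.5- to 2-fold. Taking a rate of 0.1 per minute, 45 minutes would remove about 99% of the zinc, and half that rate would still remove about 90%. The inhibitor would be classed as non-oxidising. The substrate series offers no safeguard, as this irreversible inhibition can look uncompetitive.

The plan therefore needs changing. The active species is a disulfide formed in DMSO, the pure thione being inactive at 400 µM, and failed rescue by DTT does not exclude its action. The laboratory should inspect its stock by LC-MS and add a fresh, DMSO-free reduced sample. It should measure zinc release continuously at 500 nm, with 5 µM enzyme, 100 µM of the indicator PAR and no EDTA. Finally, it should include 0.2 mM compound with 1 mM TCEP, which prevents inhibition, beside the same concentration with equimolar DTT and with no reductant.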